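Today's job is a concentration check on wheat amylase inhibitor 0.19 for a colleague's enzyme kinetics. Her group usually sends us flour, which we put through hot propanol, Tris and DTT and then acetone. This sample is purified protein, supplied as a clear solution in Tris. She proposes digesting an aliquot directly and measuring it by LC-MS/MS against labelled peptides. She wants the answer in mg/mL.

I should digest the aliquot directly, just as she proposes. My concern with 0.19 arises when it has to be recovered from flour. There, the propanol and acetone procedure can collect almost all the bulk protein while yielding less 0.19, 0.53 and summed inhibitor than room-temperature ammonium bicarbonate. Not every laboratory finds that, so anyone measuring flour should try both side by side.

Her protein is already purified and dissolved. There is no residue for it to remain in and no acetone supernatant to discard, so an added extraction would only introduce handling losses.

I will take three measured aliquots, add labelled peptides, reduce, alkylate and digest with trypsin overnight. The light-to-heavy ratios and calibration will give nanomoles of monomer. Multiplying by monomer mass in kDa gives micrograms, and dividing by the aliquot volume in microlitres gives mg/mL.

As with any protein stock, I will confirm peptide identity and look for missed cleavages, since peptide standards do not correct incomplete digestion. Then I can report the concentration as usual.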